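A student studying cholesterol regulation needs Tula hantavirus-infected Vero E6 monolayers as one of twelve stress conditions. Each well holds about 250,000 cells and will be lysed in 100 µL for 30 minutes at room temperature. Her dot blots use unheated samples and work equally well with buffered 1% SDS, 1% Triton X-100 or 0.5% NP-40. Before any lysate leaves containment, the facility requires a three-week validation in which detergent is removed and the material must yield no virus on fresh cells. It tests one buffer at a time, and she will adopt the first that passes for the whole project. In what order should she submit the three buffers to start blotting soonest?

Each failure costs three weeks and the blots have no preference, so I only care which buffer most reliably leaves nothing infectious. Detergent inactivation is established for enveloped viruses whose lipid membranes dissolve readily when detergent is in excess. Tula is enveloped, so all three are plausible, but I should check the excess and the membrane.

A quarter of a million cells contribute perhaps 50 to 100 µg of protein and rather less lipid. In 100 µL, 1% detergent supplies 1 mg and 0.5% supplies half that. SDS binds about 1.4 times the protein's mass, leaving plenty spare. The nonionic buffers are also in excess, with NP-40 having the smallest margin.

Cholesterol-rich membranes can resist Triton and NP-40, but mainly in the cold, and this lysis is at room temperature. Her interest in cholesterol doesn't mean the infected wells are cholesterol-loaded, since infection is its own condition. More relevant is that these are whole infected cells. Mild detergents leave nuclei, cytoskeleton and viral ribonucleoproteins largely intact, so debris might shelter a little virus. What if a few intact particles persist in the SDS lysate as well? It won't be heated, and a handful of survivors could fail an outgrowth test just as surely as thousands. My sums only rule out gross depletion. To rank the buffers from them, I'd be assuming that harshness and concentration predict complete inactivation inside cells, and I can see no argument that would flag where that goes wrong.

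It does go wrong for this virus, as is known only from trying these treatments on infected cells. Half an hour in unheated 1% SDS or 1% Triton tends to leave infectious Tula virus, while 0.5% NP-40 tends to leave none detectable. So neither its smaller margin nor the leftover debris seems to decide the matter. I can't supply a mechanism, and the evidence is sparse, which makes the facility's culture on fresh cells a real test.

She should submit 0.5% NP-40 first, then the other two in either order if needed. That carries the lowest risk of losing a round. She should validate exactly the buffer, volume and timing she will use routinely.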